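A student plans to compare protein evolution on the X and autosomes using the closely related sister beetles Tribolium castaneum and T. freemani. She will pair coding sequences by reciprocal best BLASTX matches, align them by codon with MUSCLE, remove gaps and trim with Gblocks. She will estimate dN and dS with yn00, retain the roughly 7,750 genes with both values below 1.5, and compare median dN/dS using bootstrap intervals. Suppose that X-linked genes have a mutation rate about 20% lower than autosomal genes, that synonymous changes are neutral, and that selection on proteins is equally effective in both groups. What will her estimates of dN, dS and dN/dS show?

Neutral substitutions accumulate at the mutation rate, so a 20% lower rate on the X lowers dS by 20%. Nonsynonymous substitutions accumulate at that same mutation rate multiplied by a factor reflecting selection. With that factor equal in both groups, dN also falls by 20%, and the mutation rate cancels from the ratio.

The yn00 method was designed for diverged coding sequences, and relies on having enough differences to count but not so many that sites saturate. Sister beetles should suit it reasonably well. As a rough illustration, a gene with 300 synonymous sites and a dS of 0.1 to 0.3 has dozens of synonymous differences, with manageable correction for multiple hits. The 1.5 cutoff should mainly remove outliers and poor alignments. Reciprocal matching and Gblocks favour conserved sequence, which may lower absolute dN, but should act similarly on both groups.

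The method also treats differences as substitutions, although some differences between close relatives derive from ancestral polymorphism. The X usually has a smaller effective population size and so carries less of this. If ancestral variation supplied roughly 10% of autosomal divergence, and the X had three quarters of the autosomal population size, the X-to-autosome dS ratio would move only from 0.80 to about 0.78. The effect on dN/dS would also be slight. A large distortion would require a split so recent that polymorphism dominated the differences, which nothing here indicates.

Her estimates should therefore show both dN and dS about 20% lower on the X, with median dN/dS approximately equal on the X and autosomes. The bootstrap interval for the difference in that ratio should generally include zero. The lower X-linked dN would reflect fewer mutations, with no implication of stronger purifying selection.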